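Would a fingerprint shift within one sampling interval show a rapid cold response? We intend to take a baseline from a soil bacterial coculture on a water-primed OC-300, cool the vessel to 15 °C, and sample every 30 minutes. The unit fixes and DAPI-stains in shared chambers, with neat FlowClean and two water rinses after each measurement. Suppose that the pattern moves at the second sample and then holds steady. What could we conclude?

Notice that your baseline is the only sample that doesn't follow a wash. When equipment is cleaned with something that attacks biological material, whatever escapes rinsing can act on the next thing put in. The first specimen is spared and all the later ones get a similar dose, which can give a step followed by a plateau.

FlowClean contains protease and detergent, and with only two rinses it can distort DAPI fingerprints, whether neat or at 10%. Leftover droplets probably act on the cells during incubation. Your cooling begins at the same point as that exposure, so the result couldn't separate the two, and you might credit the bacteria with a response they never made.

Dilute the cleaner to 1%, using 5 mL in 495 mL of ultrapure water, wash the whole sample path with it, and keep both rinses. You sacrifice nothing, because full strength is hardly better than water at clearing cells. Carryover will still be around 1–4%, which may slightly blur a real transition. Then rehearse the sequence from a water-primed start with your live coculture held steady at its starting temperature. The first and later patterns should agree with each other and with hand-stained aliquots. Once they do, run the cooling experiment with that same 1% wash.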